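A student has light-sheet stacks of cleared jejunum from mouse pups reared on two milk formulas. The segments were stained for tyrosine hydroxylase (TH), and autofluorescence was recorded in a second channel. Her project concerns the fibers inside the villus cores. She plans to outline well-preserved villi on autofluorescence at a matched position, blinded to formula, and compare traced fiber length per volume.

**What should she settle first?** She should establish which layers her region contains. Villi are entirely mucosal.

**When would a simple outline mislead?** It misleads in measurements of the outer wall, where muscle can peel off unnoticed with the myenteric plexus and bright mesenteric bundles can cling. Such work needs a 3D surface inspection, followed by trimming to bundle-free wall with both plexuses.

**Must her plan change?** No. Neither the outer muscle nor those bundles contribute any voxels to a villus, so she can outline and trace as planned.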